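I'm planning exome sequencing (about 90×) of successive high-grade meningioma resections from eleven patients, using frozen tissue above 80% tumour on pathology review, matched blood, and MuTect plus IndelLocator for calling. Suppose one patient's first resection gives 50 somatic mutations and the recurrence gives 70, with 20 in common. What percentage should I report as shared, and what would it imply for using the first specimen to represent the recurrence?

Report 20% shared, and state the denominator: 20 of 100 distinct mutations (50 + 70 − 20). The first specimen would be a poor stand-in for the recurrence, capturing only 20 of its 70 mutations (29%) and missing the other 50. Conversely, 40% of the first tumour's mutations are found again.

Could admixed normal cells be hiding shared mutations? At 80% purity, a clonal heterozygous mutation in a diploid region has an allele fraction near 40%, or roughly 36 mutant reads at 90×. Even if pathology overestimated purity and it were really 50%, you would expect about 22 reads, which is easily called. Very small subclones can escape detection, as they would in pure tumour, but dilution at this level cannot plausibly explain 80 private mutations.

The shared set supports a common origin, and the private sets indicate substantial divergence, whether through evolution over time or regional differences in the original tumour. For this patient, decisions that depend on the recurrence's mutations should rest on sequencing the recurrence itself.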